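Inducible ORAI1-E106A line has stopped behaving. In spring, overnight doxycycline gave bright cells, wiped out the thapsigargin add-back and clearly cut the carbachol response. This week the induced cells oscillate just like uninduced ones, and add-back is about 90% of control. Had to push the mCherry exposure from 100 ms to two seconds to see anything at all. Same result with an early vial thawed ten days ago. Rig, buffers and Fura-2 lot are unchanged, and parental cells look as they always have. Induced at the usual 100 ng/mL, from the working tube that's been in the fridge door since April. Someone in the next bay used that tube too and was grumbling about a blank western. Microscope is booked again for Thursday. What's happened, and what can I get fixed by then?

Your doxycycline has almost certainly gone off. Dim mCherry means poor induction, and the early vial and your neighbour's blank western both point to that tube. This should be fixable by Thursday.

- Today, dissolve fresh powder at 1 mg/mL in water, filter sterilise, and freeze single-use aliquots at -20 °C in the dark. Discard the old tube and tell your neighbour.
- If time allows, induce spare wells overnight with 0, 100 and 500 ng/mL. Bright mCherry at 100 ms confirms the diagnosis.
- Plate coverslips by Tuesday and induce on Wednesday at 100 ng/mL, with uninduced controls and a 500 ng/mL backup. Run the add-back first on Thursday.

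If fresh doxycycline fails, borrow a proven stock, then suspect silencing and reselect or sort. Transient E106A transfection could cover the session.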